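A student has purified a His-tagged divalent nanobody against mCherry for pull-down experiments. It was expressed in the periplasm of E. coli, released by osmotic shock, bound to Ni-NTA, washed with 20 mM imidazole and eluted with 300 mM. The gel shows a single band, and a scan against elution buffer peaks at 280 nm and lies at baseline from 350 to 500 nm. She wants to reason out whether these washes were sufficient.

An eluate contains the captured protein plus whatever clings to it. A gel reports proteins, while absorbance sums all absorbing species. Since ordinary polypeptides do not absorb near 400 nm, a peak there implies something extra. In secretions from methanol-induced Pichia, that can be a salt-resistant yellow pigment, which calls for 20 column volumes of 1% lauryldimethylamine N-oxide on the resin, followed by 30 without detergent.

This nanobody came from E. coli, so that source is absent, as the flat baseline confirms. Her usual washes suffice, and she can exchange the buffer and begin the pull-downs.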